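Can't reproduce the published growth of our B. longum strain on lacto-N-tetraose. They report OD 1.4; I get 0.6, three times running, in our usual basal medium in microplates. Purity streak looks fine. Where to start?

Start with how OD was measured, since 0.6 in a microplate can equal roughly 1.1 to 1.4 in a 1 cm cuvette. Check in this order:

1. Resuspend a finished culture, read it diluted in a cuvette, and multiply back. If it approaches 1.4, you've reproduced their result.
2. Run lactose and no-sugar controls. If lactose is also poor, use pre-reduced medium with 0.05% fresh cysteine and compare with anaerobic tubes. A final pH near 4.5 suggests you need more buffer.
3. If only LNT is poor, match their concentration, purity, preculture and incubation time.

If the gap remains, copy their medium and vessel exactly, and confirm that you have the same strain, because milk oligosaccharide use varies widely within B. longum. Before simply adding more LNT, try a series from 0.2 to 2%, since excess 2′-fucosyllactose can lower yield, though LNT may behave differently.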